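An unchanged output does not prove that a disabled part was unused, because work can pass through another channel. Mammalian cells without the sorting factor AP-1 can still clear cargo from the Golgi at the usual pace, through tubules that depend on microtubules. Anyone timing only the clearance would miss the sorting failure.

The following case calls for similar care.

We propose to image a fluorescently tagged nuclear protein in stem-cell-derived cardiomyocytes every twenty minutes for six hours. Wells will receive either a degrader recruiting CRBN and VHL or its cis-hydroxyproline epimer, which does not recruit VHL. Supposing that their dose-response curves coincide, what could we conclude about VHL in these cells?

Fading fluorescence again reports disappearance without revealing the channel, so an intact alternative can mask a real loss. CRBN provides that alternative. Moreover, the wells receive different molecules, and the epimer can apparently build up to a higher intracellular level, offsetting its missing arm. This remains a suspicion in cardiomyocytes, but calling VHL idle would be unjustified, since an epimer can match or outdo its parent even where VHL is important.

Report the contribution as unresolved. To settle it, differentiate matched wild-type and VHL-knockout cells and treat both with the parent, comparing rate and potency. Use independent clones, since clonal differences can inflate the shift. Then test CRBN engagement by both compounds in living cells and lysates. An exposure advantage should appear as a lower live IC50 for the epimer despite equal lysed values.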